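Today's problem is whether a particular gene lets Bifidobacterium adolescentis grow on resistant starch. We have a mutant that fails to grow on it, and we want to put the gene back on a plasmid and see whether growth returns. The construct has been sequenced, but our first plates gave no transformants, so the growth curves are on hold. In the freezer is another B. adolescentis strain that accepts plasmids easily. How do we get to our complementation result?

Prepare the plasmid in dam⁻ dcm⁻ E. coli, unless you have a donor known to match your recipient's methylation. Take the verified construct, retransform it into that host, and purify it, because an ordinary cloning strain adds methyl groups of its own.

Why not use the freezer strain? You might expect a relative to give a little protection, but restriction systems differ within species. Its marks can leave your recipient's target sites bare and, we infer, invite enzymes that cut methylated DNA. You can end up worse off than with unmethylated plasmid. Few strains have been examined, so we cannot say how often.

The best donor, if you have one, is a restriction-deficient derivative of your exact recipient that still methylates normally. That can gain you a hundredfold or more.

Now for the cells. Grow them anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill them, wash twice in cold 10% glycerol, and concentrate 75-fold. Keep 100 µL on ice for 15 minutes with 0.5–1.5 µg of unmethylated plasmid, or 250 ng of matched plasmid. Pulse for about 5 ms in a 1 mm cuvette, starting at 1.5 kV and tuning for your strain. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C. Select for two to three days, on 10 µg/mL chloramphenicol if that suits your marker.

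Still tempted by the relative? Give one batch of your mutant equal amounts from each source, in triplicate, with a no-DNA control. Divide colonies by the product of micrograms and fraction plated, and switch only if the relative beats unmethylated DNA.

If yields stay poor, check the replicon, which no donor can rescue. Then consider removing recognition sites, or building a matched donor by putting early stop codons in the endonuclease genes whose sites your plasmid carries, sparing the methyltransferase and specificity genes. Once you have confirmed transformants, run your starch curves.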